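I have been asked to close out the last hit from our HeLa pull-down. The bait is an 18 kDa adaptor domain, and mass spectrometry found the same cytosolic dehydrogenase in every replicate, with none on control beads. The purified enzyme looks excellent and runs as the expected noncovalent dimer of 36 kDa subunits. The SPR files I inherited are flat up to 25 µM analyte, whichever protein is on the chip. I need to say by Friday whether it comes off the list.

Before I cross it off, I should ask whether both experiments offered the bait the same thing. Lysate may contain free subunits, while our concentrated stock is mostly dimer. If the adaptor recognizes the face where the subunits meet, that site was buried in both orientations. I need to test the monomer, and I can make it on the chip.

1. If there is spare lysate, I will fractionate it untreated by size exclusion and locate the enzyme by mass spectrometry. Elution near 36 kDa would suggest free subunits.
2. I will amine-couple the enzyme at low density with light activation, so most dimers are held by one subunit, and record the immobilized response.
3. I will repeat the 0.05 to 25 µM bait series and the reverse orientation, avoiding acidic regeneration.
4. If both stay flat, I will pulse the enzyme surface with 10 mM glycine for 30 to 60 seconds and restore running buffer, moving from pH 3 toward pH 2 only as needed.
5. I must see the immobilized response plateau at half. A smaller loss could mean surviving dimers, double tethers or dissociation during coupling.
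6. I will inject the bait series again. For one site per subunit, Rmax = remaining response × bait mass / subunit mass, so 300 RU remaining would predict 150 RU.
7. To exclude stickiness, I will try unrelated analytes on this surface and bait on an unrelated acid-treated protein. I will also pass enzyme peptides of 15 to 20 residues, from inside and outside the interface, over immobilized bait at 20 µM, then titrate.

Specific, concentration-dependent binding keeps the hit, and I will record which form binds. I drop it only if the verified monomer also fails. Without verified dissociation, Friday's answer is "unresolved." The precedent is thin, irreversible unfolding would defeat the test, and binding would prove neither native folding nor cellular function.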